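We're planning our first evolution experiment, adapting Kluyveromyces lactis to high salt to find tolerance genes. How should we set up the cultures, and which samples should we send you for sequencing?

I'd evolve about twelve independent populations in salt, plus four to six in the same medium without it. Genes hit repeatedly only in the salt lines are your best candidates.

1. Start each line from a separate colony of one haploid strain, and freeze that ancestor.
2. Test 0.4 to 1.4 M NaCl in YPD and choose a concentration that roughly halves the growth rate. If you want to distinguish sodium tolerance from osmotic tolerance, add lines in sorbitol of matching osmolarity.
3. Grow 5 mL cultures at 28 to 30 °C with vigorous shaking, since K. lactis needs good aeration. Transfer 1:100 every day or two (6.6 generations), carrying an uninoculated tube to catch contamination.
4. Continue for about 300 generations, raising the salt by 0.1 to 0.2 M as growth recovers. Freeze samples in 15% glycerol every 50 generations so you can restart lost lines.
5. Compare three clones per line with the ancestor, after a passage without salt to exclude temporary acclimation.

Send us the ancestor, one confirmed tolerant clone per salt line and one clone per control, for paired 150-base reads at about 50x. The ancestor is essential for removing variants your strain already carried. Whole populations at 100x or more are better for following allele frequencies, but clones are easier to interpret the first time.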